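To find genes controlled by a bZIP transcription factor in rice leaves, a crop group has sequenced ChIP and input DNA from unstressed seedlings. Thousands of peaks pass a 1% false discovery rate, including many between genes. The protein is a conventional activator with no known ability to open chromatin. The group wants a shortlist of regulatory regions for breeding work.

An activator that cannot open chromatin must mainly bind where it is already open. Experimental background can beat input elsewhere too. Hence significant peaks in closed regions, potentially a quarter of the total or more, will mostly fail independent validation. Since promoters tend to be accessible, accepting every call chiefly inflates the distant candidates.

Therefore, obtain DNase-sensitive regions from rice leaves or closely matched seedling tissue. Trim each peak to its most enriched 250 bp, and shortlist only windows directly overlapping those regions. Save the remainder separately.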